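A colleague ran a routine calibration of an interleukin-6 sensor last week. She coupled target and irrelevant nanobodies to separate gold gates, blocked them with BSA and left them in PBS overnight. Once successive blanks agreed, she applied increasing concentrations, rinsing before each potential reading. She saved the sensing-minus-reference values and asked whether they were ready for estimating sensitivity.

Only differences were saved, so nobody has seen how the reference responds to protein. BSA-blocked nanobody gates can shift after contact with proteins that leave on rinsing. Matching blanks cannot exclude this, and her slope may partly belong to the reference.

She should repeat the calibration after conditioning every gate in 10 nM lysozyme in 1× PBS overnight at 4 °C, recording each separately. Because success on her coating is not assured, she should include untreated references and confirm that conditioned ones stay at blank level while interleukin-6 binding persists.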